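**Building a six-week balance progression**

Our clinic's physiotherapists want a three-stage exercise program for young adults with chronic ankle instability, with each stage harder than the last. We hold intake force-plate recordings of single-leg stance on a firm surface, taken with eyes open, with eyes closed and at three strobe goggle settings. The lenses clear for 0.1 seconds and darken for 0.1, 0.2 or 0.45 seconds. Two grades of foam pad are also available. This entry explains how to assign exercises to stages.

1. **Convert the settings before ranking them.** Calculate occlusion as dark / (clear + dark) and frequency as 1 / (clear + dark). Ours give 50% at 5 Hz, 67% at 3.3 Hz and 82% at 1.8 Hz. Turning up the dial removes more vision while slowing the flicker, so its numbers cannot serve as stage numbers.

2. **Expect one large jump from normal vision.** Healthy adults on a firm surface generally plateau by about 50% occlusion. Patients may even sway most at the fastest setting, although support for this is limited. A program that follows the dial could stand still or get easier.

3. **Measure difficulty from the recordings.** Using total center-of-pressure velocity, compute 100 × (setting − eyes open) / eyes open for each patient. Compare settings as categories with two-sided tests, keeping eyes-closed stance as a reference. If healthy records are included, test the group-by-setting interaction before pooling, because their ranking may differ.

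4. **Audit how the recordings were made.** Look at raw velocities, order and failed attempts, since practice and fatigue can distort the ranking. If intake always followed the dial, run a counterbalanced pilot before trusting it.

5. **Put indistinguishable settings in the same stage.** They can provide variety, but moving between them should not count as progress.

6. **Use the surface to add difficulty.** Softer foam raises sway more dependably than a longer dark interval does. Pilot firm floor, firmer foam and softer foam with one goggle setting throughout. If you want to change both and know what the goggles contribute, test every setting on every surface.

7. **Confirm the stages in patients.** Adopt the sequence only if velocity rises at each stage and the exercises remain safe. Assess hopping or reaching separately, because the ranking for quiet stance may not carry over.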